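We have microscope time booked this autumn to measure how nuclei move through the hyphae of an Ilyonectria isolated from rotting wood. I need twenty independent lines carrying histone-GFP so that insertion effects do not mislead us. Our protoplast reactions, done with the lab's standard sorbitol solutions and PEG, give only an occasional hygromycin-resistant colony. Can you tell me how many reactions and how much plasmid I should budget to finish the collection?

Hold off on scaling up, because your present yield may mostly reflect the sorbitol. Replacing it with mannitol in both the buffer and the PEG can raise Ilyonectria yields by a few tens of times, which would change your budget completely. That expectation rests on very few isolates, so measure it in yours first.

1. Prepare three buffers containing mannitol, sorbitol or sucrose. Each 100 mL takes 20 g of the sugar, 5 mL of 1 M Tris-HCl at pH 8.0 and 0.735 g CaCl₂·2H₂O. Warm the nearly saturated mannitol and make sure it is clear when used.
2. Make PEG4000 at 20%, 40% and 60% in every buffer. Mannitol at 40% PEG is the best bet, but both factors must be right together. Triplicates require 27 reactions and 270 µg plasmid.
3. Obtain one pool of protoplasts from 72-hour mycelium, using 20 mg/mL driselase with 10 mg/mL lysing enzyme in 0.7 M NaCl (30 °C, 2–3 hours). Adjust portions to 2 × 10⁷/mL in their assigned buffers.
4. Give each 200 µL aliquot 10 µg DNA and 30 minutes on ice. Follow with 1 mL PEG, added slowly, and a further 30 minutes.
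5. Let all samples recover at 20 °C overnight in TB3 (3 g/L yeast extract, 3 g/L casein hydrolysate, 220 g/L mannitol). Select within TB3 agar at 10 µg/mL hygromycin, and passage at 25 µg/mL.
6. After the sixth passage, check for the construct by PCR and for fluorescent nuclei, with the parent strain as your control.

Pick the condition by transformant yield. A quick regeneration assay is no substitute, since it may favour sucrose and leave you just as short of lines.

Your reaction budget is then the number of lines still needed divided by the mean number of confirmed lines per reaction. Round up, add some spares, and allow 10 µg plasmid for each.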